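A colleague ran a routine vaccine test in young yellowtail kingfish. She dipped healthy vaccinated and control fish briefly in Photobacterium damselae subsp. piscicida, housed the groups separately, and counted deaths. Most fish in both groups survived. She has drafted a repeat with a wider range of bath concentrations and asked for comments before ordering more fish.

Survival like this arises when intact skin apparently keeps the bacteria out. Even 10⁷ CFU/mL kills few fish, unpredictably, so more concentrations are unlikely to help. With ethical approval, she should anesthetize every fish and make a 1–2 mm tail cut immediately before the two-minute dip, so that deaths track dose. That rests on little evidence, so she should first compare cut and intact fish at 10⁴–10⁷ CFU/mL, seeking 60–80% mortality. Marked groups can share tanks because uninjured tankmates rarely become infected, with cut, sterile-bath controls checking for spread through wounds.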